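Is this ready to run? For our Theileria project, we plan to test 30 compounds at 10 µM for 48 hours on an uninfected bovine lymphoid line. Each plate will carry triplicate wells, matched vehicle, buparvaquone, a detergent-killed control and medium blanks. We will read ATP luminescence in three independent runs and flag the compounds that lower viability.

At first glance this resembles a screen that judges one organism by the health of another. Such screens lose real positives, because the effect must pass from target to bystander before anything registers. With Theileria-transformed cells, a compound can rival buparvaquone in reducing the parasite and leave host growth untouched for days, so a normal ATP signal cannot establish inactivity.

For that to happen, though, there has to be a parasite in the well, and your line is uninfected. The cells supplying the ATP are the very cells whose response you want, and there is no hidden fall in load for a stain to uncover.

Go ahead as written. Subtract the blanks, normalise to vehicle on each plate, and flag the compounds that reproducibly lower the signal as candidates for host toxicity at this dose.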